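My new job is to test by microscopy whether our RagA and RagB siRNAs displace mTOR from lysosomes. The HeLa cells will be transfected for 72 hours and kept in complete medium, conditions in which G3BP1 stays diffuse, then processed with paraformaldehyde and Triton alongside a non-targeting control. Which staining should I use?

I'll be reading lost staining as departure, and a selective probe can go dark while its target persists in another form. Antithrombin, for instance, can stop binding cells that retain most of their 3-O-sulfated sugar, because it recognises only a few motifs. For mTOR, the known trouble follows arsenite, when 7C10 shows lysosomes but a separate antibody, sc-1549-R, is needed for stress granules.

Diffuse G3BP1 means that my cells have no such granules. This is ordinary Rag-dependent lysosomal recruitment, exactly where 7C10 is established. I'll use Cell Signaling 7C10 with LAMP1 and measure enrichment inside the LAMP1 mask over the cytoplasm around it. Controls should show lysosomal puncta, and effective depletion should turn the mTOR staining diffuse.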